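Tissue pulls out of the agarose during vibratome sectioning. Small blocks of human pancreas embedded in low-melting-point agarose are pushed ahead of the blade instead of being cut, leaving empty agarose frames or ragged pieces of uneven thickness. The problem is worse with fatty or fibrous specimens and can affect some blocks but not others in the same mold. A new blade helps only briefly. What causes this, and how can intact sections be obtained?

The likeliest cause is poor anchoring. Agarose surrounds tissue without penetrating it, so fat or surface liquid weakens its grip, and fibrous strands catch the blade and drag the block out.

Trim away fat, ducts and connective tissue, make blocks of about 3 mm, and blot them. Swirl them in 3.8% low-melting-point agarose at 37°C, embed in fresh agarose with generous margins, and chill until firm. Glue down a short block and cut in cold buffer at 120 to 150 µm, advancing at 0.05 to 0.1 mm/s with about 1 mm amplitude.

Blocks that slip out cleanly need blotting and re-embedding, while those tethered to the blade need the strand snipped with spring scissors. If tearing persists, try 200 µm. Embed plenty of spares, since some fibrotic pieces never cut well.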